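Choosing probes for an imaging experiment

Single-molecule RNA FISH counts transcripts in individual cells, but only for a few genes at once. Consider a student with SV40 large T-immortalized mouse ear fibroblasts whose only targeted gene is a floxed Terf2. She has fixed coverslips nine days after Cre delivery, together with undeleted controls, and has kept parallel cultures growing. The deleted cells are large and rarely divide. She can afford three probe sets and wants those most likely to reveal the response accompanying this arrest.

The usual first move is to strike p53 targets from the order, on the grounds that large T has disabled their regulator. This discards some of the best candidates. Large T binds p53 without removing its gene, and continuous signaling from many exposed telomeres probably activates enough protein to drive transcription.

Once Trp53 is confirmed intact, choose Cdkn1a, Mdm2 and Gdf15. Expect a clear increase in Cdkn1a. The other two test whether the wider pathway agrees, since Cdkn1a alone can rise by other routes.

Compare spot counts with undeleted controls, both per cell and per unit volume, because enlarged cells tend to contain more RNA. Use the parallel cultures to verify loss of TRF2 and RAP1, measure induction by qPCR, and detect escaping cells in a colony assay. Inspect these results before describing the arrest as independent of p53.

Support for this prediction is narrow and concerns direction only. Partial suppression by large T remains possible, and a brief or weak insult may behave differently.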